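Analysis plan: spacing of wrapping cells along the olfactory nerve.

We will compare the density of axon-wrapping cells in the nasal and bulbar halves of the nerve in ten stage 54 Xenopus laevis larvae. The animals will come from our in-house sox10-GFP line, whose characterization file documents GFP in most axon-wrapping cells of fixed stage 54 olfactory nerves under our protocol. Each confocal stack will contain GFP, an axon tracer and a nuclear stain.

Identify wrapping cells in the GFP channel, scoring one cell for each nucleus within a green cell body whose processes follow or enclose traced axons.

A reporter count fails when the line leaves the sheath unlabeled. That happens with Xla.Tg(sox10:GFP)Jpsj at stages 48–52, where GFP marks a few round cells and vimentin is needed to find the wrapping ones. Because laboratories get differing results, coverage has to be checked locally. Our characterization file already supplies that check for the same line, stage and preparation, so no further marker is required.

Divide each nerve at the midpoint between the olfactory epithelium and the bulb. Count through the full depth of both halves, using resliced cross-sections to settle ambiguous profiles. Divide each count by the volume of that half, and average the left and right nerves so that each larva contributes one pair of densities.

We will report the mean paired difference and its confidence interval, using the GFP counts as planned.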